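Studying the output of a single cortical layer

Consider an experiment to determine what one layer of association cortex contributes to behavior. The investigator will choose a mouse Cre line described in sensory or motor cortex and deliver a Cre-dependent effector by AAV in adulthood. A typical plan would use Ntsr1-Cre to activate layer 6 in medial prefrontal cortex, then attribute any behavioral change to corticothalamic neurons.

The same Cre line can label different layers, with different targets, in different cortical areas. Choosing by reputation can therefore activate the wrong pathway. For prefrontal Ntsr1-Cre, the outcome is not uniform across laboratories. Labeling is either in accumbens-projecting layer 5a cells, sparing layer 6 (GN220), or chiefly in layer 6 corticothalamic cells (a line listed as GN209). The layer 5a pattern could reflect a gene that marks different cells in this region, or a transgene that tracks its gene imperfectly.

Whatever founder the records show, inject a Cre-dependent reporter into the deep prefrontal layers of two or three animals, with motor cortex as a reference. Detect it by immunostaining. Locate layer 2/3 with calbindin, layers 5b and 6 with Ctip2, and layer 6 with FoxP2. Above all, count cells by layer and examine both accumbens and mediodorsal thalamus. Repeat injections yielding under about 100 cells before scoring a projection as absent.

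Retain the line when layer 6 somata and thalamic axons predominate. When layer 5 and accumbens predominate, adopt FoxP2-Cre after the same validation.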